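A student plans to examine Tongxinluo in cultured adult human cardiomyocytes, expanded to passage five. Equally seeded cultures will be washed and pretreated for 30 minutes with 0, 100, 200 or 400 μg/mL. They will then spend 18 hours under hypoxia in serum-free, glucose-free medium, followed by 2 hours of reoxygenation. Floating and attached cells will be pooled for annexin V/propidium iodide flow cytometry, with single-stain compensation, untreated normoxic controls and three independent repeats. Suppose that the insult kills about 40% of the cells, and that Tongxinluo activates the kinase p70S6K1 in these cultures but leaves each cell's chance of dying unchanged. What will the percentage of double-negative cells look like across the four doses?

Let's start with what we count. Double-negative cells have neither exposed phosphatidylserine nor a leaky membrane. Since we pool floating and attached cells, a drug that merely changes adhesion won't change which cells we sample. If 40% die, we expect about 60 double-negative cells per 100.

Could p70S6K1 activation raise that figure by driving division? The kinase supports growth, and cells expanded to passage five can clearly divide, so the possibility deserves a number. To move from 60% to just 65% with 40 dead cells, we would need about 74 live ones, meaning that roughly a quarter of the survivors must divide over and above any division in the control. Yet they have only 30 minutes of pretreatment, then 18 hours short of oxygen and without serum or glucose, then 2 hours of recovery. Those conditions strongly suppress cycling, and an active kinase cannot supply the missing fuel. Extra daughters would also need to escape the same insult, so any shift should be negligible.

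We might also wonder whether a herbal extract adds fluorescence and pushes live cells out of the double-negative gate. It would have to stay with the cells through washing and approach the bright signal of true staining, which is unlikely. An unstained top-dose sample would reveal it.

We should therefore see an essentially flat line, with about 60% double-negative cells at 0, 100, 200 and 400 μg/mL, all below the normoxic controls. Kinase activation without a change in survival will not look like protection in this assay.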